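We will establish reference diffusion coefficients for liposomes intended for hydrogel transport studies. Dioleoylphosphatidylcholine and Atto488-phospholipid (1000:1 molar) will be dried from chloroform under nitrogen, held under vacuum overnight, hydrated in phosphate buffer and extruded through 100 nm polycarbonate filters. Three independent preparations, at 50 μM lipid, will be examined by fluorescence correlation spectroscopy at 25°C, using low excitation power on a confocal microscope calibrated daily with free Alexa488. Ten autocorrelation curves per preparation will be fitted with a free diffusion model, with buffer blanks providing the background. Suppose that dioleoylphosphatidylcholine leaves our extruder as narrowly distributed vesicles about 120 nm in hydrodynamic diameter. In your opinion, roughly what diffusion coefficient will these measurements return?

Dioleoylphosphatidylcholine is fluid at 25°C, and at 50 μM lipid the vesicles are dilute enough to diffuse independently, so the Stokes-Einstein relation applies. With a radius of 60 nm and a viscosity of 0.89 mPa·s, D = kT/(6πηR) gives 4.1 × 10⁻¹² m²/s.

Each vesicle contains roughly 120,000 lipids and 120 dyes, making the vesicle concentration about 0.4 nM. That provides bright, distinct fluctuations well above the buffer background. For a typical focal waist of 250 nm, the diffusion time will be about 4 ms, so recordings of tens of seconds will sample many transits.

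The vesicles are not quite point sources like the Alexa488 calibrant, which slightly lengthens their apparent transit. However, this effect scales with the square of the ratio of vesicle radius to beam waist, and would lower D by only roughly 5 to 10%, too little to alter an approximate prediction.

The measurements should return a diffusion coefficient of about 4 μm²/s.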